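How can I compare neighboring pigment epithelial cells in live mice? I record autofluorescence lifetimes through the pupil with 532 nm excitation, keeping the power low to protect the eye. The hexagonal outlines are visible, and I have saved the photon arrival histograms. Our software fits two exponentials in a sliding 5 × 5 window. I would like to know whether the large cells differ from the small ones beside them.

Sum each cell's raw histograms, omitting one-pixel borders, and fit once by maximum likelihood with at least 300 photons. Expect longer mean lifetimes than your windows give, possibly because sparse decays undersample the slow tail. Labs report mixed results, and the offset can vary with counts and estimator, so measure it by processing your mice both ways.

Even pooled fit components repeat poorly. Compare large and small cells by their phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h(t) is the summed histogram and ω is 2π times the laser repetition rate.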